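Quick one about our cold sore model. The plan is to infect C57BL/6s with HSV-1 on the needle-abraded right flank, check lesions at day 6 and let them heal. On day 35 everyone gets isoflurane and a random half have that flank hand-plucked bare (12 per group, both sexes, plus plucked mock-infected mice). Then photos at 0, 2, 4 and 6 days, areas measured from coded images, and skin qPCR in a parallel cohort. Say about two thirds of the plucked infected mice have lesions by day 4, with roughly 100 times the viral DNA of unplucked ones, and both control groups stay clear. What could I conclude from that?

Lesion photography was developed for bare skin and assumes that the surface is visible. By day 35, unplucked C57BL/6 flanks will largely be covered in dark fur, so small recurrences could be missed. Hidden lesions would need to be nearly as common as those after plucking to erase the effect, however, and the roughly 100-fold difference in viral DNA, which does not depend on visibility, makes that unlikely. Clipping the controls at the final examination would check this.

Plucking can also redden skin and later darken it as follicles enter growth, but the clear mock-infected group shows that these changes are not being scored as lesions.

Handling stress or cooling might reactivate virus independently of plucking. Both groups share anaesthesia and most handling, though, and baring one flank is a mild thermal challenge compared with the whole-body hyperthermia used to induce reactivation. Neither plausibly explains lesions in two thirds of the animals.

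The result would support the conclusion that plucking triggers recurrent HSV-1 skin disease in previously infected mice, with lesions in about two thirds by day 4. It would not establish whether plucking initiates reactivation in the ganglia or lets spontaneously released virus grow in injured skin.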